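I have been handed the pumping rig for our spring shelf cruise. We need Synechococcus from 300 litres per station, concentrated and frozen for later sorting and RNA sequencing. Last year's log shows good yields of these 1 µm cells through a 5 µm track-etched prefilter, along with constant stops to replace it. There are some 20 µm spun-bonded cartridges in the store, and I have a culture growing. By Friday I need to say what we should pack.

Those spare cartridges are tempting, but their rating only tells me what they stop. Small cells stick among the fibres, and I could leave well over a third of my harvest there. Buying pleated ones at 20 µm would hardly help. I will order a few 35 µm pleated polypropylene units, which may well equal the membrane.

That rating is only a lightly tested starting point, so I need my own numbers. I will dilute the culture in seawater medium and run replicates through the assembled rig at cruise flow, alternating cartridge and membrane. Cytometer concentration times volume gives total cells, and cells recovered over cells supplied gives recovery. If cartridge recovery over membrane recovery is close to one, I will confirm it with 300 litres from the pier. If it is clearly low, I will go coarser.

The sorter can remove the extra plankton. For RNA, I must also pack the bubble trap and 0.2 µm hollow-fibre unit, plan on flash-freezing within about 20 minutes of starting, and save unprocessed controls.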